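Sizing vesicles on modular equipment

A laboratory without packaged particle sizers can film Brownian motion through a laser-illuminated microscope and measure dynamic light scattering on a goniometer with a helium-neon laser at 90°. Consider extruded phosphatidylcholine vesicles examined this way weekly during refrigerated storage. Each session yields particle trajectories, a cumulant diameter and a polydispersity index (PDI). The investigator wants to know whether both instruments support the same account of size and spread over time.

At each time point, recover the number distribution from the trajectories by iterative maximum likelihood, and retain that weighting. With pᵢ the fraction at diameter dᵢ, check the mean, m = Σpᵢdᵢ, against the cumulant diameter and the relative variance, Σpᵢ(dᵢ − m)²/m², against PDI. Judge uniformity from both widths.

Applying thin-shell intensity weights brings the means little closer and commonly puts the relative variance some 40% under PDI, so a broadened sample can still appear narrow. This guidance is empirical, and agreement does not establish the true width.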